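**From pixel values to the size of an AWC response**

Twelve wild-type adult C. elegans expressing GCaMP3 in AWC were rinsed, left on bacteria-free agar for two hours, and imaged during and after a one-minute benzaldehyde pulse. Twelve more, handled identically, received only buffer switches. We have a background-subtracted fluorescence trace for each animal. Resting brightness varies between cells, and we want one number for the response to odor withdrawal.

Each trace arises from indicator molecules that brighten on binding calcium. Write F(t) = k·g(t), where k reflects expression and optics, and g is the calcium-dependent brightness. A fixed baseline window gives F₀ = k·g₀. Therefore

ΔF/F₀ = (F − F₀)/F₀ = (g − g₀)/g₀,

and k cancels.

What remains is the sum of an evoked signal, spontaneous activity and noise. In wild-type adults fresh from food, the evoked term can be effectively zero after a one-minute pulse, and no normalization would recover it. These animals, however, spent two hours without bacteria. That cause of a missing signal is absent, so the standard calculation follows.

Let P be an animal's maximum ΔF/F₀ in a fixed window after the switch. Noise and spontaneous transients make P positive even without odor, so compute

D = mean P(odor) − mean P(buffer).

Report D with its uncertainty and the individual peaks. It describes worms two hours off food. Evidence for suppression by feeding varies among laboratories, so test a fed group before assuming any value of D for that state.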